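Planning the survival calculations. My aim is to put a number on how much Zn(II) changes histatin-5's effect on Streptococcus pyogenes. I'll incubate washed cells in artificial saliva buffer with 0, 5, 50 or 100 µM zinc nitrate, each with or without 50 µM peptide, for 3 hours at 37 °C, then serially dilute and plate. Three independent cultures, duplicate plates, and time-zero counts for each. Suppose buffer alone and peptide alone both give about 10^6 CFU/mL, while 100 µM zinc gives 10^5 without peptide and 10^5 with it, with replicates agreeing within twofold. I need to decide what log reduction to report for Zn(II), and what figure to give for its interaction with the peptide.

The calculation compares each treatment with its matched control at 3 hours. Zinc alone gives log(10^6/10^5), a reduction of 1.0, and zinc with peptide gives the same reduction relative to peptide alone. The interaction is the difference between these, which is zero.

If that conclusion proved wrong despite consistent replicates, one unseen cause could be nitrate, which accompanies every zinc addition. However, 100 µM zinc nitrate supplies only 200 µM nitrate, a small addition to a buffer containing millimolar salts. Nitrate is well tolerated at that level, and S. pyogenes lacks the respiratory nitrate reduction that would generate appreciable nitrite. It is not a credible cause of a tenfold loss.

Another possibility is a floor that makes the two zinc counts look equal. A count of 10^5 CFU/mL is roughly a thousand times a typical plating limit, so further killing would be readily visible. A tolerant tenth of the population could still mask an effect, but nothing here suggests one, and the 5 and 50 µM pairs already test for interaction at lower doses.

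Finally, phosphate in the saliva buffer could bind or precipitate some zinc. This would change the free concentration, but both arms share the buffer, so the comparison remains valid for the stated added dose in this medium.

The figure to report is about a 1.0 log10 reduction (90%) for 100 µM added Zn(II), relative to buffer at 3 hours, with an interaction of about 0 log10, equivalent to a survival ratio of 1. Both should be calculated within each culture after averaging duplicate plates, with confidence intervals from the three cultures. Twofold scatter is about 0.3 log, so interactions of a few tenths of a log remain possible. The time-zero counts will show whether the reduction represents net killing. Under these conditions, histatin-5 has no detectable effect, and zinc does not detectably change that.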